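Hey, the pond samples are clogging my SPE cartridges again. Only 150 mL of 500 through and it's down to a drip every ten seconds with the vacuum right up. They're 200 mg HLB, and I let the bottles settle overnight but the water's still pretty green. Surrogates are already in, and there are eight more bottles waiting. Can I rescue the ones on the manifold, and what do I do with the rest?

Yes, you can rescue them. Algae have probably blocked the top frits, so close the taps and leave the beds wet. Filter the remaining 350 mL, including what's in the reservoirs, through glass fiber and load it onto a fresh conditioned cartridge. Wash, dry and elute both cartridges as usual, letting solvent soak into the blocked one, then combine the eluates. Don't add more surrogate.

If you're short of cartridges, stop there and weigh the bottles to get the volume loaded. Scale the expected surrogate amount accordingly, and expect reporting limits about 3.3 times higher.

Filter the other eight through GF/D over GF/F, changing filters as they slow. Pour the clearest water first and use gentle vacuum to avoid bursting cells. Alternatively, centrifuge at 3,000 to 4,000 g for 15 minutes. Load at 5 to 10 mL/min, with a loose glass wool plug above the frit.

Put a blank and a spike through the same steps, and keep waiting bottles cold and dark. Your surrogates will help reveal filtration losses, but the results will represent the dissolved fraction. If you need totals or have hydrophobic targets, freeze the filters and extract them too.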